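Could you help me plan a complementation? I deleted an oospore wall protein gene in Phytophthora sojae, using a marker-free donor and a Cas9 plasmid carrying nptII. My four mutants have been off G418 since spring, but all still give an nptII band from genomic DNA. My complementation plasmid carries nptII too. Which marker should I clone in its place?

You may not need another marker. Resident nptII often becomes completely silent, and a fresh copy then still confers resistance, so those bands disqualify nothing. Find a mutant with no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, using actin and a resistant line as controls. Reject even faint growers, which give many false positives. Experience with this is limited, so confirm that protoplasts without plasmid regenerate well on plain medium but never on G418. Then transform that mutant with your existing plasmid and select at the same concentration.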